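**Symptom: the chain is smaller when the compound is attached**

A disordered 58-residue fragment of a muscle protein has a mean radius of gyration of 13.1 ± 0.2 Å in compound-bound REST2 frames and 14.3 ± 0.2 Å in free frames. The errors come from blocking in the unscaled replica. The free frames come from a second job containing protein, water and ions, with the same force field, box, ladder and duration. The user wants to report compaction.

**Diagnosis:** Apparent compaction is suspect when the reference consists of unbound frames picked from the ligand-containing run, because those can be artificially expanded by around 1 Å. Here the free frames come from a matched simulation with no compound, so that selection cannot have occurred.

**Action:** Subtract as usual and combine the errors in quadrature. The change is 13.1 − 14.3 = −1.2 Å, with an uncertainty of about 0.3 Å. This is well beyond error, so report that the bound fragment is more compact in this force field.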